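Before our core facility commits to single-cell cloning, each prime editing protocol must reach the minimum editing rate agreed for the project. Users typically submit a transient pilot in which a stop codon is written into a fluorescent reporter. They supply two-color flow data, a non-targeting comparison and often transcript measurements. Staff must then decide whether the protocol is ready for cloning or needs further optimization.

Fluorescence loss in a pilot can combine true editing with a modest reduction caused by nickase targeting alone. The latter should largely disappear with the editor, so a protocol approved on fluorescence may deliver too few edited clones.

1. Require three matched groups. These are editor with non-targeting guide (N), editor with pegRNA (P), and Cas9 H840A without reverse transcriptase with the identical pegRNA and any second nicking guide (K). Group K reaches the gene but cannot write the edit, exposing background that N misses.
2. Accept no substitute for K. A second color corrects for delivery, and normal mRNA is compatible with this unexplained protein loss. Evidence across systems is thin, so each pegRNA, reporter and cell type needs its own measurement.
3. Sample protein and DNA together, near 48 hours for plasmid reporters or 72 hours for genomic targets, so that both describe the same moment.
4. Base approval on deep sequencing of the target amplicon, because clones inherit only the DNA change. Compare the agreed minimum with exact intended edit reads divided by all aligned reads. Log indels separately.
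5. Explain the flow data using normalized signals. Overall loss is 1 − P/N, targeting background is 1 − K/N, and loss associated with editing is approximately 1 − P/K.
6. Check that estimate against sequencing across replicates, and let sequencing settle disputes. The estimate is unvalidated and relies on effects multiplying, both enzymes giving the same background, and edited copies emitting nothing.
7. Defer pilots that offer only protein and transcript data. Record the protein reduction, noting that editing remains unmeasured and is likely lower.
8. Confirm eventual knockouts in sequence-verified homozygous clones, since protein loss in fresh pools may also overstate editing at endogenous genes.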